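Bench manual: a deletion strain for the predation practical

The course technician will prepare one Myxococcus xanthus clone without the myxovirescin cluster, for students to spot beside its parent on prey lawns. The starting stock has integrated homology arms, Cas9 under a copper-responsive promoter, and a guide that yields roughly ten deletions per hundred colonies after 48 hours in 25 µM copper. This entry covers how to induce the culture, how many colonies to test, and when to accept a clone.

1. Use the ordinary induction of 25 µM copper for 48 hours. The time to depart from it is when a guide yields no deletions, because some of those guides give about 1–2% after roughly 4 hours at 200 µM, though experience with that rescue is limited. The course guide already gives about 10% under mild conditions, and the class needs only one clone.

2. Start from a healthy preculture grown without copper, and add the copper when you dilute it into fresh medium. This keeps Cas9 expression low until editing is meant to begin. Check your dilution of the copper stock, since continuous induction at around 35–45 µM nearly stops growth.

3. After induction, disperse any clumps and spread several dilutions on copper-free agar. Further induction is unnecessary, and well-separated colonies are less likely to mix edited and unedited cells.

4. Pick about 50 colonies onto a numbered master plate. At this guide's rate you can expect around five deletions, and you are very unlikely to get none. Screening hundreds is useful for rare deletions but would only add work here.

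5. Run PCR across the expected deletion junction. Include the parent and a reaction without template, so that nonspecific bands and contamination can be recognised. Include known deletion DNA if it is available, so that a failed reaction isn't mistaken for failed editing.

6. Purify two positive colonies and test them again, adding a primer pair from inside the cluster. A clean mutant gives the junction product and no internal product, while the parent gives the internal product. The second clone is a spare in case the first proves mixed.

7. Accept the first clone that passes both checks, because a higher editing rate would add nothing to the practical. Freeze it alongside its parent and prepare the class cultures from those stocks.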